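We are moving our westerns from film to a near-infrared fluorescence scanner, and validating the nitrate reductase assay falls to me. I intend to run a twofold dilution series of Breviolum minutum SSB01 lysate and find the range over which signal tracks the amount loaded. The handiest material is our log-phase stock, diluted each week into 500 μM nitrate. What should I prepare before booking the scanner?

First I need lysate with a band strong enough to dilute. Our stock is the wrong source, because SSB01 maintained this way gives weak or undetectable nitrate reductase bands, and inconsistently at that. Changing the detector won't change what is in the cells. With a blank series, I might blame the scanner or fluorescent secondary when both were fine.

Taking nitrogen away and then restoring nitrate is known to work in this strain. I'll wash a culture into nitrogen-free f/2 and wait four days. Then I'll add 500 μM nitrate, leave out ammonium, and keep the flask at 150 μmol photons per square metre per second. At three and six hours I'll pellet cells directly from the nitrate medium.

A first blot at equal protein will show which harvest has more signal near 110 kDa, and that one will supply the dilutions. I'll include purified plant enzyme and probe cytochrome f, treating failure of either as an assay problem. Starvation starts on Monday, and I'll book the scanner for the following week.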